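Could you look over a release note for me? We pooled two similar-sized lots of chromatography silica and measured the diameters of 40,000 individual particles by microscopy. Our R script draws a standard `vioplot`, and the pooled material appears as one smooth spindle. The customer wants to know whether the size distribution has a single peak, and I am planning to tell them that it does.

A quick yes could certify a two-peaked powder as single-peaked. Default `vioplot` can merge equal lots roughly 2.5 within-lot standard deviations apart, probably through oversmoothing, and your large particle count does not prevent this.

Before replying, run `diptest::dip.test(diameter)` on unrounded values. Treat a small p-value as evidence against a single peak, even though the spindle looks clean.

Next, view the data with `DataVisualizations::MDplot` and a narrow-binned histogram. Add a Gaussian using the median and IQR/1.349, and look for a flat top or shoulders, which hint at a mixture. Check such features against the quantiles, range and D'Agostino's skewness test, and disregard tiny ripples.

Detection limits vary with software and lot proportions, so find your own. Simulate 40,000 diameters as one group and as two groups 2 to 3 standard deviations apart, testing about 100 times per setting.

If all is clear, tell the customer there is "no evidence of multimodality", naming the test, plotting function and detectable separation. That does not establish that the lots match.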